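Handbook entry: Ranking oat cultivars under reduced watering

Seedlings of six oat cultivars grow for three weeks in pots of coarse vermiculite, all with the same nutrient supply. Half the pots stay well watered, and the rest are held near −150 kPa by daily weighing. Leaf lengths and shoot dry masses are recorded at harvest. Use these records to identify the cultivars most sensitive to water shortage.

A quick ranking can blame water for stunting caused by hardening when plants grow in soil, since even loose loamy sand can roughly triple in strength with moderate drying. Vermiculite barely hardens, so the usual analysis applies here.

1. Check the pot weights, because larger plants dry their pots sooner.
2. Divide each cultivar's dry-treatment mean by its watered mean, to allow for differences in natural size.
3. Test the cultivar-by-watering interaction on logged measurements, because ratios can differ by chance.
4. Report cultivars with clearly lower ratios as more sensitive to water shortage.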